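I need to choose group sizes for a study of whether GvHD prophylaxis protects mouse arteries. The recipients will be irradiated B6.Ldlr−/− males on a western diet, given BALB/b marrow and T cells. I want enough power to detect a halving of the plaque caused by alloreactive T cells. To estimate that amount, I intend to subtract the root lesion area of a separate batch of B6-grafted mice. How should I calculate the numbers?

First change the subtraction, since every group size depends on it. BALB/b T cells enlarge early plaques, yet BALB/b grafts can finish below separately run B6 grafts, possibly through donor background, batch variation or mismatch itself. Your estimate would then have the wrong sign.

The picture is inconsistent across labs, so get your own estimate from one pilot cohort. Give marrow from each donor with and without its T cells, and measure plaque, chimerism and lipoproteins. Keep the lipid measurements in the drug study too, because BALB/b T cells raise total and VLDL cholesterol.

Let A be mean plaque with BALB/b marrow plus T cells minus that with BALB/b marrow alone, and let B be the equivalent for B6. Your target reduction is d = (A − B)/2. For 80% power at a two-sided 5% level, allow roughly 16s²/d² mice per group for drug versus vehicle, where s is the standard deviation among BALB/b T-cell recipients. Add a margin for losses.

Commit animals to prophylaxis only once A clearly exceeds B.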